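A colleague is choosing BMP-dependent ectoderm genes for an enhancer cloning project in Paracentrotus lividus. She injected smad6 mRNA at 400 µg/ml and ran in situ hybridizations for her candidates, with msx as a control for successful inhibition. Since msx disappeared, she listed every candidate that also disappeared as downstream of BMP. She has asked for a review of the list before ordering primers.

Hold the order, because the list may include genes that need Nodal but not BMP. Above roughly 220 µg/ml, Smad6 suppresses Nodal targets too, and onecut/hnf6 fills the ectoderm. Selective BMP inhibition, with dorsal expansion only, is expected under roughly 180 µg/ml. Her control cannot separate these states, since both lack msx.

She should titrate across both ranges, stain swimming blastulae for the Nodal target chordin, and select a concentration that eliminates msx while sparing chordin. She can then restain her candidates at that concentration and keep those that still disappear.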